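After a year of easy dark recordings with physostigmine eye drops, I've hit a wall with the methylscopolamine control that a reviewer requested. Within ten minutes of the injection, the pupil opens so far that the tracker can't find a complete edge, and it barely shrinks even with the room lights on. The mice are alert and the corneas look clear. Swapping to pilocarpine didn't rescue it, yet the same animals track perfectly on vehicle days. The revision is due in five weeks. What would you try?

Methylscopolamine blocks the iris muscarinic receptors that physostigmine, pilocarpine and light all depend on, so I would also weaken the adrenergic dilator with brimonidine 0.2%/timolol 0.5% (Combigan).

- This week, pilot 1 to 2 μL at injection, then similar amounts of 1 to 2% pilocarpine five minutes later. Wick away excess and record after 15 minutes. This is unproven with methylscopolamine, so check pupil size, and watch for sedation and slowed heart rate. Give every compared group both drops.
- Save raw video, raise the pupil size limit and fit an ellipse to the visible arcs, using DeepLabCut if necessary. Calibrate at the recording pupil size, and analyze vehicle sessions identically.
- In parallel, pilot half and quarter methylscopolamine doses, though these must still match your scopolamine's peripheral effect.
- If nothing works by week two, track a small corneal marker or use a magnet and sensor, provided your animal protocol covers it.

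If pupils stay large, add a vehicle session with topical tropicamide to check whether dilation alone changes your measurement. Use artificial tears between runs, because methylscopolamine also dries the eye.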